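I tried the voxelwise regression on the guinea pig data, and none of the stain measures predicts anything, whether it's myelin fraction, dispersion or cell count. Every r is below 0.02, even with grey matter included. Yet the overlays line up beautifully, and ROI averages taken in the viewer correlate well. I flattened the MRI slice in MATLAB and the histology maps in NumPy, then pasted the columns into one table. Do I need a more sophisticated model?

No, your pixels are almost certainly paired in the wrong order. MATLAB flattens column by column, whereas NumPy defaults to row by row. That scrambles the table while leaving overlays and viewer ROI averages intact.

1. Re-export the histology with `ravel(order='F')`, checking that both arrays have the same shape and that any mask is flattened the same way.
2. Reshape each table column into an image in MATLAB. All should show the same anatomy in the same orientation.
3. If one is flipped or transposed, correct it before rerunning the regression. Viewers apply header transforms that raw arrays ignore, so you may need to resample the histology onto the MRI grid.

In future, load both images in one language and extract the values with a single shared mask.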